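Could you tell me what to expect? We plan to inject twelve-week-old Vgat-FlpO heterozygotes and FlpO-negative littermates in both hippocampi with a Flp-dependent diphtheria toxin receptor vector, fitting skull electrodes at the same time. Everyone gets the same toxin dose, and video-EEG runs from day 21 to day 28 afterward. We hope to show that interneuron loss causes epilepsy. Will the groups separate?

Most people would ask about side effects of the toxin, but both groups get the same dose, so those alone should not separate them. What they don't share is an engineered background that you are assuming to be silent. Such stocks can bring along activities unrelated to their purpose, which then look like experimental success. Bacillus subtilis WB800, for instance, harbours leftover cloning DNA, so a PCR for plasmid backbone can announce a transformation that never took place.

Your carriers are that host, and a seizure is the PCR band. The groups may well separate, but they might do so with no cells killed. Vgat-FlpO heterozygotes can have spontaneous seizures after injection and implantation alone, perhaps half or more of them, while seeming normal when handled before surgery. The insertion may weaken inhibition, but that is unproven and the evidence comes from a single colony. Your late window adds to the risk of overcrediting ablation, because by then ablated and unablated carriers can seize at similar rates.

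Make your main comparison between carriers randomized to toxin or saline, with reporter-expressing carriers given toxin as well. Rest them for two weeks after surgery, collect at least seven days of continuous baseline, and keep recording through day 28. Subtract the controls' mean change in seizure frequency from that of the ablated mice, and report noncarriers separately. Where seizures precede the toxin, the most you can say is that ablation aggravates epilepsy.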